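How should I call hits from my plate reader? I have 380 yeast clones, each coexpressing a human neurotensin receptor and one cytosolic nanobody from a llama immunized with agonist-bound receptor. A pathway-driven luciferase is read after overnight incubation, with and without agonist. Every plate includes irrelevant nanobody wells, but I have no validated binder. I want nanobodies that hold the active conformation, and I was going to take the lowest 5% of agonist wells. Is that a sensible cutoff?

Keep the highest wells too. Binders in the G protein pocket do compete with G protein, but human receptors often reach the yeast surface poorly, and a coexpressed stabilizer can apparently improve delivery. Short of reporter saturation:

Signal ratio ≈ surface receptor ratio × fraction of signaling left per receptor.

Depending on the pair, the response can vanish or rise anywhere from twofold to over tenfold. Your cutoff would miss every enhancer.

Subtract background, normalize for cell density, and divide each clone by the irrelevant control, separately with and without agonist. With no benchmark to give the direction, make two lists. One holds the inhibitors. The other holds clones about twofold up with agonist and unchanged without it, which excludes constitutive activators. Raise that threshold if your controls are noisy.

Retransform both sets, check them against an unrelated receptor, and look for increased agonist affinity, because light output cannot establish conformation. Enhancement is documented for very few nanobodies, so test whether surface receptor actually rises with signal in yours.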